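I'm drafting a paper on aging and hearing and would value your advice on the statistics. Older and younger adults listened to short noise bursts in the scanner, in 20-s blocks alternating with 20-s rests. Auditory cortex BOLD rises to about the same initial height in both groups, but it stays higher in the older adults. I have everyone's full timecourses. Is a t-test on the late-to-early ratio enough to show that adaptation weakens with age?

That ratio cannot settle it. Every burst leaves a below-baseline tail, and those tails build up beneath the later responses. If they are smaller in older listeners, you would get your pattern with no age difference in adaptation. Dividing by the early peak leaves this problem intact.

Convert to percent change from the last 4 s of rest, making sure recovery is complete. Extract each listener's transient (4–6 s), sustained (12–20 s) and offset (26–30 s) means, timed from onset and checked against the pooled curve.

Look hardest at the offset. If it may be shallower with age, retest the plateau in older and younger subgroups with matching offsets, backed by the model sustained ~ group + transient + offset. Your claim gains credibility if the gap remains and confidence intervals show the other two measures are comparable. Bear in mind that adjusting can hide a true effect that shares the undershoot's cause.

Support for this explanation is still modest. For a qualitative check, convolve a positive-then-negative event with a single-gamma filter peaking at 5 s and then with your burst train. Vary only the negative amplitude to mimic each group's offset, and see whether your gap emerges.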